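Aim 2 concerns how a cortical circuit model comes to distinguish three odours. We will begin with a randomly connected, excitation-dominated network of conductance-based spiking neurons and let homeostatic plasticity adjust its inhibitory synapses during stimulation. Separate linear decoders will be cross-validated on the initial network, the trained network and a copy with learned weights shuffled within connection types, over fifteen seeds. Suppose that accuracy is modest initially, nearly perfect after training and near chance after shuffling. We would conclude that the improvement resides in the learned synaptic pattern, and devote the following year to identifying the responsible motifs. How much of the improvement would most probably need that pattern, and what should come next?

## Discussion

Your conclusion depends on the shuffle removing the learned pattern while leaving the network otherwise able to work. Separate cross-validated decoders rule out a stale readout, and fifteen seeds make a fluke unlikely. But the shuffled network does worse than the initial one, which also had no learned pattern. Shuffling must therefore do some harm of its own, and the drop cannot be read as the pattern's contribution.

Consider what the rule does. An excitation-dominated network probably starts with excessive firing that masks differences between odours. Homeostatic plasticity raises inhibition onto each neuron until it offsets that neuron's excitation. Once cells are back in their responsive range, random connectivity alone can often separate three inputs very well, with nothing about odour identity stored in the weights.

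Shuffling within types preserves the overall weight distribution, which seems at first to control for this. However, it breaks the match between each cell's excitation and its total inhibition. Some cells may fall silent while others saturate and drive runaway activity. Decoding would then collapse in every seed, whether or not any motif mattered.

I therefore expect that little of the improvement, possibly none, needs a detailed synaptic pattern beyond the right amount of inhibition per neuron. I am moderately confident of that, and much surer that this shuffle cannot tell you the fraction.

Before committing the year, take each initial network and scale the inhibitory inputs to each neuron by a single factor, tuned to match its trained mean firing rate without using the three odours' individual patterns. Confirm that rates and synchrony resemble those of the trained network, then fit a fresh decoder. If accuracy is nearly perfect, Aim 2 should be about how homeostasis restores a useful operating regime. Only a reproducible remaining gap would justify the motif search.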